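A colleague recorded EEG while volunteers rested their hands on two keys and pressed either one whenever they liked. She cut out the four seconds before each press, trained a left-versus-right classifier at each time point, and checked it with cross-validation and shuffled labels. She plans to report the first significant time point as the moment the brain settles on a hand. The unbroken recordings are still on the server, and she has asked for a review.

That onset cannot yet be read as a decision. Cutting backward from presses omits every occasion when the same brain state passed without a press. Slow activity remembers its past, so a difference at the press stays decodable well beforehand, even if it forecasts nothing. The onset may simply measure that memory. Shuffling and cross-validation miss this because the selected epochs really differ.

She should return to the unbroken recordings and take past-only windows at regular times throughout each wait, labeled with the next hand used. On held-out blocks with natural class frequencies, she should measure how much EEG reduces log loss. For lead time, she should predict left, right or nothing within several horizons, scoring choice and timing separately, and claim only horizons that succeed.

Her original curve needs a different null. She should cluster the activity into states, simulate their fitted transitions, and trigger presses from hand-associated states through an independent random gate matched to the real press rate. If her classifier produces the same rise there, its onset is no evidence of early commitment.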